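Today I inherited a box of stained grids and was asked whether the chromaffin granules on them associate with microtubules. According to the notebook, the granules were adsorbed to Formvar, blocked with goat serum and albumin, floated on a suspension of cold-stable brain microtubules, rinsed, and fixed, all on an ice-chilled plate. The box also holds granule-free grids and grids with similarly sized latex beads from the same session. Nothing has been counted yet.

Before counting, I want to know whether the block suited the incubation. Trouble can arise when a grid is blocked on ice and then heated to polymerize tubulin, because the warmed film may retain microtubules that touch particles by coincidence. That design needs another serum block at 37°C.

Here the microtubules were already assembled, and everything up to and including fixation took place on the chilled plate. There was no warming during binding, so the ordinary cold block is appropriate and I have no reason to remake the grids.

I will look at the granule-free film first, as I would in any binding assay, to check the background and spot debris that I might mistake for granules. Next I will settle on a size cutoff and a definition of contact, then photograph random fields. For granules and beads separately, I will divide the number touching a microtubule by the total counted. If the granules clearly exceed the beads, I will report evidence of association under these cold conditions.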